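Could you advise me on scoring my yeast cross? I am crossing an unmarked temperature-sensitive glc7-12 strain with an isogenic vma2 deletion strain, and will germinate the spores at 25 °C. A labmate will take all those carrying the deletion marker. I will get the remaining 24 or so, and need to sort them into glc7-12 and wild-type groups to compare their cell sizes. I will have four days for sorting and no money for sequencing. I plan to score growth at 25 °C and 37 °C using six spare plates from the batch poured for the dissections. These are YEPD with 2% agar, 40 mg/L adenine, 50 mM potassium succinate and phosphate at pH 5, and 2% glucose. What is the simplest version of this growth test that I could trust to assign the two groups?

Can I simply call anything that fails at 37 °C glc7-12? Only if the mutant fails, and wild type grows, on these particular plates.

Could vma2 confuse my scoring? It can impair growth, but your labmate takes every marked spore. Could background variation or loss of mutants at germination matter? Isogenic parents and germination at 25 °C make both unlikely.

What about the medium, then? The adenine and glucose don't worry me, but these plates are buffered at pH 5, which suits the vma2 spores. Temperature sensitivity can depend on medium, and Glc7 contributes to cell wall integrity and ion homeostasis, with some conditional defects relieved by osmotic support. Is 50 mM buffer enough for that? It is far below the usual 1 M sorbitol, so I doubt simple osmotic rescue. However, I can't dismiss an effect of the extra potassium or low pH, and nothing stated shows that glc7-12 stops growing under those conditions. If it were rescued, mutants would quietly enter your wild-type group.

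Wouldn't the segregation ratio warn me? Complete rescue would be obvious, but partial rescue could give a plausible split among only 24 spores. Would parental controls suffice? They could expose the problem, but only after two or three of your four days, leaving little time to repeat. Ordinary YEPD is cheap, and none of your segregants needs the acidic buffer.

What would I do, therefore? I would pour or borrow four plates of ordinary unbuffered YEPD, two for each temperature. Spot light, similarly dilute suspensions of about twelve segregants per plate, in matching patterns at 25 °C and 37 °C, with the glc7-12 parent and an isogenic wild type on every plate. Read them at two days and confirm on the third. Call those that grow at 25 °C but fail like the mutant parent at 37 °C glc7-12, and those that grow at both temperatures wild type.

How sure am I? I am fairly confident you will get two clear, roughly equal groups. The buffered plates might also work, but I wouldn't stake your four days on that.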